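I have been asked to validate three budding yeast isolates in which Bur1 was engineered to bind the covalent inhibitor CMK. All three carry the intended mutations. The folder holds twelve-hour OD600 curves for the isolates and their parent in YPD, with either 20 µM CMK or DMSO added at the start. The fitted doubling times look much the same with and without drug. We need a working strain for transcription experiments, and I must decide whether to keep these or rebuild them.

Curves like these come from giving a growing population one dose and then following it for many generations. In liquid, CMK can lower substrate phosphorylation within 15 minutes, yet the signal partly returns by 60–90 minutes, about one cell cycle. These doubling times could therefore mostly describe recovering cells. The likely explanation, still unproven, is that new kinase appears while free drug is lost.

I need to test the isolates on agar, where a few cells share a large drug supply and growth can stay blocked for days.

1. I will add 10 mM CMK in DMSO to cooled YPD agar at 1:1,000, giving 10 µM, and pour controls with 0.1% DMSO.
2. I will match the densities of the isolates and parent, then spot threefold serial dilutions side by side on both plates, going far enough to get separate colonies.
3. I will incubate at 30°C and photograph daily until the controls form clear colonies, usually in two to three days.
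4. I will score colony size and the last dilution that grows against each strain's own DMSO control, since the mutations alone may weaken Bur1.

Bur1 is essential, so a passing isolate should grow on DMSO and barely or not at all on CMK, while the parent grows equally on both. An ambiguous answer calls for titrating CMK in agar.

Next I will give log-phase cells 20 µM CMK and blot for Rpb1 linker phosphorylation, which is more specific than serine 2. I will sample before treatment, at 15 minutes and at intervals through 90 minutes. For longer experiments, I will try redosing every 20–30 minutes, treating the parent identically and verifying by blot.

The redosing evidence is qualitative and other labs report mixed results, so I will compare plates and liquid for our own isolates before ordering any rebuild.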